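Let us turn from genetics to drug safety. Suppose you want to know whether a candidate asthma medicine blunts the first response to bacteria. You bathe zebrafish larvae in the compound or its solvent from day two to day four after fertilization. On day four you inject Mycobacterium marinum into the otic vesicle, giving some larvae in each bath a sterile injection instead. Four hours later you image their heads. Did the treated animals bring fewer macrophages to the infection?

Most of you would trace the vesicle wall and count what lies within it. With three-day-old larvae, that works. A day later, however, macrophages get in less easily and pile up in the neighboring tissue. Even your solvent controls may have nearly empty ears, and a suppressive drug could look harmless.

So draw a second outline beyond the first. How far out? Nobody has validated a distance, and the evidence comes from qualitative imaging. Run a pilot in untreated wild types, plot macrophage density against distance from the wall, and find where infected and sterile injections give the same density. Lock in that distance before comparing treatments.

Now tally the cavity and the rim separately, and add them. Within each treatment, subtract the average total after sterile injection from the average after infection. That accounts for cells that already lived there or came for the needle wound. Make sure your answer holds with a slightly thinner or thicker rim.

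If you would rather count the cavity alone, redesign the dosing so that you inject on day three.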